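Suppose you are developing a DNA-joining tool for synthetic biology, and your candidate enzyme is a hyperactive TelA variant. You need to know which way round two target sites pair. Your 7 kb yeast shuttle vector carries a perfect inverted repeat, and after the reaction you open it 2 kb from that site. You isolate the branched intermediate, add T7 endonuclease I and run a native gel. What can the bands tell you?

These bands arise when the nuclease takes apart a junction with four arms, two of 2 kb and two of 5 kb. On the blackboard, we cut two opposing strands. That gives 7 kb when unlike arms stay together, or 4 and 10 kb when like arms do.

With this enzyme and this site, however, you should expect mostly 2 and 5 kb. Even a short, routine digest behaves as though it cut all four strands. Both pairing orientations contain the same arms, so your strongest bands cannot answer your question.

What should you do? First confirm that those fragments are absent from untreated intermediate and from nuclease-treated linear vector. Then reduce the nuclease, sample over time and look for 4, 7 and 10 kb.

You might suggest making the centre asymmetric. Unfortunately, the very same asymmetric site can give readable pairs or mostly lone arms, so compare both designs with your variant under matched conditions. We have only qualitative evidence from one lab, and we do not know whether symmetry or excess digestion is responsible.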